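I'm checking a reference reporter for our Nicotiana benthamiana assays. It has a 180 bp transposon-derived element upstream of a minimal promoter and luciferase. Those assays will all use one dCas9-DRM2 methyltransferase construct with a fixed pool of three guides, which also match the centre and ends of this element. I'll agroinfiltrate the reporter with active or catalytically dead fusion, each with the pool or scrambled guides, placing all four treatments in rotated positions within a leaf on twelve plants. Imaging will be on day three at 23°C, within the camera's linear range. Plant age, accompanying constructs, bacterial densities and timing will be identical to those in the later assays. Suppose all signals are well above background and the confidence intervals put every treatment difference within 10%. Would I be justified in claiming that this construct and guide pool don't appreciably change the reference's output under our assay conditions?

Guides that match the element give this construct two plausible ways to affect your reference. The bound dCas9 could obstruct transcription factors, or DRM2 could methylate the element and nearby promoter. Your four treatments separate these, since dead fusion with matching versus scrambled guides tests binding, while active versus dead fusion tests catalysis, including untargeted effects in the scrambled pair. Agreement among all four would leave little room for either effect, or for one cancelling the other.

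The measurement is unlikely to manufacture that agreement. Signals well above background and within the camera's linear range can register a change in either direction. Rotating treatments within leaves on twelve plants handles leaf and position differences, and intervals contained within 10% put an actual bound on the effect, which a merely nonsignificant result would not.

Timing deserves more thought. The reporter can be transcribed before much fusion protein has accumulated, and many T-DNA copies may remain unbound or unmethylated on day three. Much of your light could come from those copies, so imaging on day six, or using an integrated reporter, might reveal repression. That would undermine a claim that the element is insensitive to methylation. Your later assays, however, use the same day, plant age, bacterial densities and accompanying constructs. Whatever head start the reporter enjoys here, it will enjoy there too, and silencing that develops after imaging cannot distort your normalization.

For the same reason, you do not need to establish whether the element becomes methylated. Bisulfite sequencing might explain why the output is steady, but either answer would leave the reference equally usable. You are measuring the very quantity you will rely on, with the construct and guides you will use.

So yes, those results would justify your claim, and I would be confident using the reference. State that this construct and guide pool changed its output by no more than 10% at day three under your assay conditions, and go ahead with the design as it stands.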